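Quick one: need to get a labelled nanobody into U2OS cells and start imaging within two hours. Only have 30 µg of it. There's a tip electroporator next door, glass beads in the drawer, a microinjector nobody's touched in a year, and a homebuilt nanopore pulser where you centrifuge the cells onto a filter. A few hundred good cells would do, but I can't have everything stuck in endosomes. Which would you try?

I'd use the glass beads. Bead loading puts protein straight into the cytosol of cells already on the imaging dish, uses only a few microlitres, and should easily give you a few hundred cells.

1. Use U2OS at about 70 to 80% confluence on a glass-bottom dish, with clean, dry beads of roughly 100 µm.
2. Prepare 3 to 5 µl of nanobody at about 0.2 to 0.5 mg/ml in PBS, free of azide and unconjugated dye. Spin it hard for five minutes to remove aggregates.
3. Save the medium, aspirate thoroughly, and pipette the nanobody onto the centre.
4. Immediately sprinkle on a single layer of beads and tap the dish firmly on the bench five to ten times.
5. Return the warm medium promptly, then gently rinse away the beads and free nanobody.
6. Allow 30 to 60 minutes at 37°C, wash again and image.

Choose well-spread, moderately dim cells, since excess unbound nanobody hides the target. Practise on a spare dish with fluorescent dextran if you can. Peeling means you should tap more gently, while few loaded cells calls for firmer taps.

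The tip electroporator is the fallback, using a 10 µl tip, and gives more uniform loading, but the cells may not respread within two hours. The nanopore pulser has the same replating problem, and reviving the microinjector could take your whole window.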